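About 400 µm into an anaesthetised adult rat's sensory cortex, slow brain waves flip polarity. In two-week-old pups they flip roughly twice as deep, because immature middle-layer synapses leave a deep current source dominant. An electrode placed by the adult landmark therefore sits too shallow.

A benchmark pulls predictions toward the group that supplied it whenever the new group differs in something it depends on.

**Exercise.**

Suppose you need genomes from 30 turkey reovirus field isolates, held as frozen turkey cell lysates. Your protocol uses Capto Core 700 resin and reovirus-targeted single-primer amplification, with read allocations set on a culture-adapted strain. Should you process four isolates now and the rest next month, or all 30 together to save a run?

**Solution.** The adapted strain is your adult rat, and its viral read share is the landmark. It may yield more virus relative to host RNA, so the allocation is probably too small, and one big batch risks 30 incomplete genomes.

Start with four. In chicken cells, this protocol typically gives avian reovirus field isolates only 1–5% viral reads, although an adapted strain can look excellent. Removing host rRNA before reverse transcription usually brings them above 50%. Turkey cells need checking, so split each extract and treat half with RNase H and probes matching turkey 18S, 28S and mitochondrial RNAs, followed by DNase I and bead cleanup. If the viral share rises as it should, make depletion standard for all remaining isolates.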